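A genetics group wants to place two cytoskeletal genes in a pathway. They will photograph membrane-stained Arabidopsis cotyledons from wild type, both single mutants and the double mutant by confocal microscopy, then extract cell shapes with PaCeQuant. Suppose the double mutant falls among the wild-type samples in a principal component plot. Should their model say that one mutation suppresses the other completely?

Complete suppression means that the double mutant has normal lobing, so work back from the plot to that claim. Software chooses and outlines cells, outlines become features, and PCA displays the directions of greatest overall variation. None of those steps tests equivalence. Indeed, PaCeQuant often reports smaller, less lobed cells than semi-manual tracing, and a genotype with more lobing by hand can land among wild type.

Does the program lose or fragment the biggest, most intricate cells? My guess is that it may contribute, though a sampling line's preference for large cells, different tracing habits and a small shift buried in the PCA could also account for the pattern.

The model therefore needs independently selected cells and a direct test. Conceal the genotypes, draw each field's diagonal, and trace all in-focus cells meeting it. Calculate circularity, 4π × area / perimeter², and solidity, area / convex hull area. Deeper lobes generally lower both. Compare each across the four genotypes, with plants as replicates.

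Put complete suppression in the model only if the single-mutant defect is confirmed and the double mutant's confidence intervals exclude a meaningful departure from wild type.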